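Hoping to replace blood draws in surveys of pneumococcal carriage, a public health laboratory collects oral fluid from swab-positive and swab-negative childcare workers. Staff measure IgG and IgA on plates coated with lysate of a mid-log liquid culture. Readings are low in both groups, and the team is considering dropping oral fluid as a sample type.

Retest the samples on biofilm and broth lysates side by side before giving up.

**1. Why might the coating matter?** Carried pneumococci form biofilms, and the antibodies they elicit can recognize proteins underrepresented in liquid culture. Distinct groups may consequently look identical.

**2. What makes the retest fair?** Use a strain with good biofilm formation, confirmed by crystal violet, and keep lysis, coating concentration and negative controls the same.

**3. Is improvement certain?** No. The modest evidence chiefly concerns serum IgG and is weaker for IgA, so compare the coatings separately for each isotype.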